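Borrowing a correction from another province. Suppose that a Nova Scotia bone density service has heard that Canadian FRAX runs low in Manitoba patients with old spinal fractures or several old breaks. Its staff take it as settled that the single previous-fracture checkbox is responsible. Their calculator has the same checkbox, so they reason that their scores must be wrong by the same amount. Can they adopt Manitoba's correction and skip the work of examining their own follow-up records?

The checkbox is the probable explanation, but falls and referral patterns may contribute, and these can differ between provinces. For Manitoba referrals with fractures over two years old, major osteoporotic probability is multiplied by 1.3 after clinical vertebral or multiple fractures, and hip probability by 1.7 after multiple fractures. Nova Scotia should first divide observed ten-year incidence, with death as a competing risk, by mean prediction for no fracture, hip, vertebral, other single and multiple fractures. If the excess is similar throughout, recalibrate generally. If only the vertebral and multiple groups show it, adopt history-specific multipliers.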